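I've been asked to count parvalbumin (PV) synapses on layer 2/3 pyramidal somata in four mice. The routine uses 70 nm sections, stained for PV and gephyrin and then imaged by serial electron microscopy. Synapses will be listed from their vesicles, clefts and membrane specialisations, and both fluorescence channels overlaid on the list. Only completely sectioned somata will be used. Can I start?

Clipped cells would be the obvious concern, but I'm using only whole somata.

Seeing a standard marker in a counting protocol makes me ask whether unusual cases could be screened out. That requires the marker to control admission. When gephyrin does, it can exclude roughly 20–35% of somatic inhibitory synapses and favour large ones. Labs don't all agree, so a count that relied on it would need checking against receptors or ultrastructure.

Here, though, ultrastructure already supplies the list. Gephyrin arrives afterwards and can't remove anything. A synapse with no detectable scaffold still has its vesicles and cleft, and gets counted.

I'll run the routine unchanged. I'll trace the somatic synapses, assign PV identity from the overlay, and report totals per cell and mouse, with gephyrin noted alongside as detected or undetected.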